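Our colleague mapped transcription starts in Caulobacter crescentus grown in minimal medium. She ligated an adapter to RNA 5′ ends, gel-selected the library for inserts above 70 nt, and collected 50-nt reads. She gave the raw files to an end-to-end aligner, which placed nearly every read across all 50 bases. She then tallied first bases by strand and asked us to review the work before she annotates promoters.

Her analysis is sound, and she can go on to annotation.

The concern with this workflow is that a gel cut does not guarantee insert length. When short fragments get through, the sequencer reads past them into the 3′ adapter, and an end-to-end aligner rejects reads carrying more than a few such bases. That can cost about half a library and undercount loci that yield short products. Such a library needs trimming or prefix matching, followed by separate counts for each insert length.

Here, however, nearly every raw read aligned over its whole length. Reads with substantial adapter tails could not have done so, which means there is no sizeable lost population to recover. Matching ever shorter prefixes of the few leftovers would add little and would invite chance hits.

She should keep her alignments and her strand-specific counts of the 5′ base. As usual, a read with n equally good locations should contribute 1/n to each, with a unique-only table kept alongside. No rescue step is needed.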